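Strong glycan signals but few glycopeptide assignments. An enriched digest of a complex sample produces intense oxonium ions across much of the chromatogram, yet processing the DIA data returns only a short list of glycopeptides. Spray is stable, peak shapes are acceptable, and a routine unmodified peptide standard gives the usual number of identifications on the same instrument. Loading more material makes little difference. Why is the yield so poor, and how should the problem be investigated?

My best bet is that fragmentation or processing is unsuited to glycopeptides. Oxonium ions form easily, but assignment needs Y ions and peptide backbone fragments, which your unmodified standard doesn't test under glycopeptide conditions.

Run the sample once by DDA with stepped HCD, around 20/30/40 on an Orbitrap, and search with MSFragger-Glyco or pGlyco3. Then work through these possibilities.

1. If backbone and Y ions appear in DDA but not DIA, change the DIA collision energy to match, cycle time permitting, and extend fragment scans to at least m/z 2,000.
2. If both contain good fragments but only DDA gives assignments, suspect the library or processing. Build a sample-specific library and check that its glycan modifications survive export and import. FragPipe 22.0's default glyco-N-DIA workflow drops glycans without UniMod identifiers, however many runs you add. Using DIA-Umpire, or especially treating DIA as DDA in MSFragger, can also miss most glycopeptides. With narrow windows, try searching directly in Byonic with precursors computed from MS1, then verify Y ions and monoisotopic assignments.
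3. If identified precursors lie outside your DIA windows, cover roughly m/z 700 to 1,600. If spectra are crowded, narrow the windows or lengthen the gradient.
4. If DDA also fails despite rich spectra, check the species, glycan list and N- versus O-glycan settings, then try semispecific and open searches. Free glycans or poorly digested mucins can also give abundant oxonium ions.

If it remains unclear, treat an aliquot with PNGase F and search for deamidation at N-glycosylation motifs. Many hits confirm that the problem lies in intact glycopeptide analysis and give you a focused database. Few hits direct attention to digestion, enrichment or O-glycosylation.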